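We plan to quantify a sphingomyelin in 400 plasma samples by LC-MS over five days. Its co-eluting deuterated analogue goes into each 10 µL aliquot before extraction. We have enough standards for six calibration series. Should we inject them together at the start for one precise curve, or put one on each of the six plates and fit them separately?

Uneven recovery is the usual worry, but the analogue is added before extraction and shares those losses. Less secure is the assumption that a reference keeps the same relation to its target throughout an experiment. When it shifts, the target gets the blame. In bacteria, a regulator and its inducer can together repress a supposedly constant reference promoter, making other promoters look stronger.

Likewise, if the sphingomyelin's response rises 20% relative to its analogue, an opening curve makes late plasma read 20% high, however precisely it was fitted.

Choose a series on every plate. Sphingolipid slopes can drift over days despite an exact deuterated standard, with no established cause or direction. Randomise the samples, fit each series with 1/concentration weighting, and convert each sample using the acceptable curve nearest in time. Spread about six pooled quality controls through each plate, and check that their concentrations show neither trends nor steps.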